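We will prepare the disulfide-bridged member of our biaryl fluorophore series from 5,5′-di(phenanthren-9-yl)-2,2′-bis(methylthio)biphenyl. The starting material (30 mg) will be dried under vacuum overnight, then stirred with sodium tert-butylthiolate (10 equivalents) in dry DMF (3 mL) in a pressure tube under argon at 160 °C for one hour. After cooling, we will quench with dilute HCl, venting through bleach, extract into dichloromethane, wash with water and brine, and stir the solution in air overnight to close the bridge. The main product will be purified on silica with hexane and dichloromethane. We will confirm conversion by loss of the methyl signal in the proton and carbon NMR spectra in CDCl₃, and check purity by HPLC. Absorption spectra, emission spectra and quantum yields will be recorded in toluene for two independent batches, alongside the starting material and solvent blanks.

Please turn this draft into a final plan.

The step I would question is the demethylation. Hot tert-butylthiolate works on simple aryl methyl sulfides because the arenethiolate it releases has nothing nearby to attack. In your substrate, the first thiolate sits beside the carbon bearing the other ring's methylthio group. Attack there would expel methanethiolate and close a five-membered ring, giving the dibenzothiophene. The ring is unactivated, so I cannot be sure this beats the second demethylation, but an intramolecular reaction at 160 °C in DMF could well supply your main product.

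Your checks would pass that compound. It has no methyl signal, has the same symmetry and proton count as the disulfide, and should give one clean HPLC peak in both batches. You could end up with reproducible quantum yields for a molecule missing a sulfur.

The other risks seem smaller. Incomplete demethylation would show in the NMR. Intermolecular disulfides should be disfavored by the easy six-membered closure, and should separate on silica. Slow air oxidation would leave a visible SH signal, whereas no amount of air would rescue material that had already lost sulfur.

Run the first 30 mg as drafted, but obtain a high-resolution APCI mass spectrum of the main product, ideally coupled to your HPLC, before any photophysics or second batch. The disulfide, C₄₀H₂₄S₂, has a neutral monoisotopic mass of 568.13, against 536.16 for the dibenzothiophene, C₄₀H₂₄S. A disulfide can shed sulfur in the source, so use gentle conditions and look for the intact ion. If the main product carries both sulfurs, finish the plan unchanged. If only the lighter compound appears, abandon hot thiolate and make the bridge from the corresponding 2,2′-dibromobiaryl by cold lithiation, sulfur quench and oxidation.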